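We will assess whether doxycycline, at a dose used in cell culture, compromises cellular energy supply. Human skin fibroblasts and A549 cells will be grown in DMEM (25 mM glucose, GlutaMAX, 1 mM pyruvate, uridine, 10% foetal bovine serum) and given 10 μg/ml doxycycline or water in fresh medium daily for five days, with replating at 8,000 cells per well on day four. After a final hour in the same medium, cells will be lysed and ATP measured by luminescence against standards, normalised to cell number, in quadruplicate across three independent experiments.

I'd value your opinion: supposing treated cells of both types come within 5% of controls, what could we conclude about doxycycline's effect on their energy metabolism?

If this experiment wrongly cleared doxycycline, the weak step would be treating the ATP pool as a measure of how ATP is supplied. That pool turns over within minutes, and cells defend it by increasing glycolysis and reducing demand. Neither standards nor water controls would reveal this.

Such compensation is likely here. Doxycycline inhibits mitochondrial translation at around 10 μg/ml, and five days allows existing respiratory complexes to be diluted or degraded. Meanwhile, high glucose with pyruvate and uridine supports even cells with no mitochondrial DNA, and daily feeding prevents glucose exhaustion. Respiration could fall substantially with hardly any change in ATP. Normalising to cell number, after replating equal numbers, would also hide slower growth.

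You could conclude only that both cell types maintain their ATP content in this permissive medium. The result would not show that energy metabolism is unaffected, and I would expect impaired respiration offset by increased glycolysis. To test that, measure basal and maximal oxygen consumption alongside lactate output, and record cell counts before replating. You could also give parallel wells their final hour in glucose-free galactose medium with dialysed serum, including oligomycin as a positive control. A larger ATP fall in treated cells than in water controls would expose the defect.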